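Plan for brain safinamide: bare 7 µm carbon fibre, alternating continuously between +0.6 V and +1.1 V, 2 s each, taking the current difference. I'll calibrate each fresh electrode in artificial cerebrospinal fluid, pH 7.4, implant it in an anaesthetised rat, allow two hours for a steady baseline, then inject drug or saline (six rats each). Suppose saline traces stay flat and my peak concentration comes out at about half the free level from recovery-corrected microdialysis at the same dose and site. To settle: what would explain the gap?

Converting current to concentration assumes that the fibre is as sensitive after two hours in brain as it was when fresh in salt solution. Proteins and lipids adsorb to bare carbon on implantation, blocking sites and slowing electron transfer. Cerebrospinal fluid contains little protein, but this fibre sits in injured tissue, exposed to blood and cell debris. Oxidation products of endogenous compounds and the drug can add to the film, and alternating between +0.6 and +1.1 V provides no effective cleaning step. The gap requires a 50% loss of sensitivity, which is an ordinary magnitude for implanted bare carbon. Flat saline traces do not exclude it, because a coated electrode can be perfectly stable, and subtraction removes background without restoring the calibration slope.

Transport acts in the same direction. A two-second step draws drug from tens of micrometres around the fibre. In brain, only about a fifth of that volume is extracellular, and tortuosity slows diffusion roughly two- to threefold. Even a clean electrode could therefore give substantially less current than in free solution, although drug released from tissue stores may partly compensate.

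Microdialysis could read high if recovery were underestimated, particularly with a drug that adsorbs to tubing. That would require a twofold error in a measurement already corrected for recovery, making it a less likely explanation. Its slower sampling would blunt a peak, which is the wrong direction.

The likeliest explanation is that the electrode under-reads because its fresh calibration does not transfer to brain, with fouling sufficient to account for the gap and hindered diffusion probably contributing. Each fibre should be recalibrated immediately after removal, at 37 °C. A slope near half the original would implicate fouling, and using it should largely close the gap. A preserved slope would point towards tissue transport or dialysis recovery. Until then, the traces support a relative time course but not absolute concentrations.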